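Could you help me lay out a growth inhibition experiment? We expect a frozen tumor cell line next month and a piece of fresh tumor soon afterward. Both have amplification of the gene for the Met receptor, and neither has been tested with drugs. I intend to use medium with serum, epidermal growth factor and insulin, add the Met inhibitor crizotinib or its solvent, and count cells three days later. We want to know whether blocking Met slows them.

The most useful change is to run the experiment both with and without hepatocyte growth factor (HGF), the ligand that switches Met on.

It is tempting to assume that amplification makes the ligand unnecessary. Yet one amplified line, cultured from a recurrent mouse mammary tumor, stalls in the supplements you list. It multiplies when given HGF, and crizotinib suppresses that growth. Should your cells be similar, your treated and control wells would both sit still, and you could mistake that for resistance. Other labs' results are mixed, which is why your own material has to decide.

For the fresh tumor, divide the sample at its very first plating between your medium alone and your medium with 250 ng/mL HGF, a workable starting dose. Waiting until a culture falters risks losing any cells that need the ligand. Confirm that whatever grows out still carries the amplification.

Then test the frozen line, and later the new culture, as follows.

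1. Rinse away any HGF from earlier culture, seed replicate wells and measure the starting cell number.

2. Give one set solvent and another 500 nM crizotinib. Give two further sets those same treatments along with 250 ng/mL HGF.

3. Count on day three. Convert each count to doublings with log2(final count/starting count), so that a fourfold increase is two doublings.

4. Set the two solvent groups side by side to see how much growth depends on HGF. If neither has grown, sort out the culture conditions before interpreting the drug wells.

5. Measure the drug's effect against the solvent group that received the same amount of HGF.

Cells that do equally well in both media can go into your original assay. Cells that grow without HGF but faster with it should be tested in both. For cells that require HGF, make it part of their medium and judge crizotinib there.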